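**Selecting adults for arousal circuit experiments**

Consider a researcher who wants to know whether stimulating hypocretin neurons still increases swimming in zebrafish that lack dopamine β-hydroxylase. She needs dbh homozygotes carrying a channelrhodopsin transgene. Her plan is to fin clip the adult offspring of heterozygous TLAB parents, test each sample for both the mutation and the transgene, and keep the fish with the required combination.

Routine anesthesia puts the very fish she wants at risk. Although the evidence is only anecdotal, adult homozygotes often die after clipping in 0.16 mg/ml tricaine and survive 0.08 mg/ml. She should try the lower concentration on every candidate, keeping exposure brief. Its adequacy for siblings is unsettled, so each fish must be unresponsive before she cuts. Depth, exposure time, recovery and deaths are recorded first and compared by genotype later. Shallow anesthesia or clustered homozygote deaths call for stopping and seeking veterinary review. Otherwise, she should adopt 0.08 mg/ml.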